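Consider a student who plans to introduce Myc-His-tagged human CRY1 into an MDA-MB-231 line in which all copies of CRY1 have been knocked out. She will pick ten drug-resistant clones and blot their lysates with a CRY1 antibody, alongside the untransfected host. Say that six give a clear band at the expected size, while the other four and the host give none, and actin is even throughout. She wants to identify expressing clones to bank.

A CRY1 antibody detects whatever CRY1 a cell makes, so the meaning of its signal depends on what the host contributes. Here the host contributes none.

**Question 1. When can a CRY1 blot lead someone to discard a working clone, and does that apply to her?**

It can do so when the host makes its own CRY1 and clones are required to exceed that level. In ordinary MDA-MB-231 cells, a line with tagged CRY1 can contain less total protein than its parent, even though its CRY1 mRNA is much higher and its targets are repressed. Her host is a knockout. It has no endogenous band to weaken and no parental level to fall below, so a specific band confirms expression of the transgene. The usual reading is correct.

**Question 2. How should she run and read the blot?**

She should follow the ordinary procedure.

1. Grow the clones and the host under the same conditions, and prepare lysates.
2. Measure the protein concentrations and load equal amounts, with a size marker and a lane for the untransfected host.
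3. Separate the proteins, transfer them and probe with the CRY1 antibody.
4. Probe for actin to confirm loading and transfer.
5. Score a clone as positive if it has a band at the size of tagged CRY1 that is absent from the host lane.
6. Divide each positive band's intensity by its actin signal to record relative expression.

**Question 3. Which clones should she bank?**

She should bank the six with the band. The blank host lane shows that the band is specific, and the even actin shows that the four negative lanes were adequately loaded. Her question was which clones express CRY1, and this blot answers it without another assay. She can set aside the four negatives, expand the six positives separately and freeze them at an early passage.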